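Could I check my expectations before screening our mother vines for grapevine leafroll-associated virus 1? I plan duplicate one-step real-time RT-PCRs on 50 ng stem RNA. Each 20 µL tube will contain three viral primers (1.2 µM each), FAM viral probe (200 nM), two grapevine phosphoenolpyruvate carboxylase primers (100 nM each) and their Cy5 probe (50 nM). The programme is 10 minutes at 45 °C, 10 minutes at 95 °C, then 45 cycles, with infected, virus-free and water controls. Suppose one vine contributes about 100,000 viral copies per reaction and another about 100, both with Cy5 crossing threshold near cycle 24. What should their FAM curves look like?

Both vines should give clear, sigmoidal FAM curves, about ten cycles apart. As a rough guide, expect the 100,000-copy sample to cross threshold around cycles 21–24 and the 100-copy sample around 31–34, depending on reverse transcription efficiency and your threshold setting.

The spacing comes from the thousandfold difference in template, which takes almost exactly ten doublings to make up, or nearer eleven cycles at 90% efficiency. A hundred copies is also enough that sampling variation is only about 10%, so both duplicates should come up, probably within a cycle of each other.

The weak sample makes me pause, because the plant control crosses some seven to ten cycles ahead of the virus. Could it use up the reagents first? It would have to make a lot of product, and its primers cap that at 100 nM. Assuming an amplicon of roughly 100 base pairs, that consumes about 20 µM of nucleotides out of the 800 µM or so in a typical mix, just a few percent. Once those primers run out, the control also stops making much demand on the polymerase. Each viral primer is twelve times as concentrated and still almost untouched at that point, and FAM has its own probe. At most I'd expect a slightly later or lower curve, and 45 cycles leaves ample room for that.

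So you should see an early FAM rise for the heavily infected vine and a later, roughly parallel rise on a log plot for the lightly infected one. The matching Cy5 values indicate comparable amounts of amplifiable plant template. With FAM present in the infected control, only Cy5 in the virus-free control and neither in water, you can call both vines positive.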